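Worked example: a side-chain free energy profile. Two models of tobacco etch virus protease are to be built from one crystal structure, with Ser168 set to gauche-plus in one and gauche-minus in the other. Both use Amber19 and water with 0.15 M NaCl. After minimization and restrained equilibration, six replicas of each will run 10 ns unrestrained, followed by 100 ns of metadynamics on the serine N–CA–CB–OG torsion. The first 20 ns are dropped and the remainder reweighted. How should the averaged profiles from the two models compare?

Let's start with what we have built: the same atoms under the same force field, differing by one rotation. There is only one equilibrium profile, so any disagreement must be memory of the preparation.

We can walk through the steps looking for that memory. Minimization settles each hydroxyl into a local well, and the restraints hold it there while water packs around it. But the restraints come off, and water and ions rearrange in picoseconds to nanoseconds. The salt screens both models equally and is unlikely to bind a serine hydroxyl persistently. The metadynamics bias then drives the torsion repeatedly over barriers of roughly 3 to 6 kcal/mol, and reweighting removes that bias from the result.

Could 10 ns leave slower protein motions unrelaxed? Certainly, since loops can take much longer. To separate our profiles, though, such a motion must couple to this torsion and be trapped differently in the two models. Both inherit the same crystal backbone, and moving one small hydroxyl is unlikely to trigger a lasting rearrangement. Slow motions should therefore give shared error or replica scatter. We also have 30 ns before collecting anything, followed by 480 ns of retained sampling per model.

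So we expect the averaged profiles to superimpose within replica uncertainty, roughly a few tenths of a kcal/mol in the wells and somewhat more at the barriers, once aligned to a common zero. Both should show minima near +60°, −60° and 180° with the same ranking, whichever rotamer we started from.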